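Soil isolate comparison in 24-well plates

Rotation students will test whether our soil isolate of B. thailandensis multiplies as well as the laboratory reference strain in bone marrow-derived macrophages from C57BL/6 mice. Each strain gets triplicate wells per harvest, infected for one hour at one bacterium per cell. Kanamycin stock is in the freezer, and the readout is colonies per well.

1. Give 500 µg/ml kanamycin for two hours to remove external bacteria, first confirming that it kills both strains in medium.
2. Wash thoroughly and feed without antibiotic. In these macrophages, even 20 µg/ml, nearly harmless in medium, depresses two Burkholderia species' counts over seven hours. The more sensitive looks weaker despite similar drug-free growth, so our strains could be misranked too.
3. Plate lysates at 3 and 10 hours after infection, including supernatant plates to catch outside regrowth.
4. Rank strains by final count over baseline, which allows for different starting loads.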